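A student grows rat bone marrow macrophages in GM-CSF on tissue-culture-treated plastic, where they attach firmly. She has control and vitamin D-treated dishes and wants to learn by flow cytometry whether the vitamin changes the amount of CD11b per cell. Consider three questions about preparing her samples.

Limit Accutase to ten minutes at room temperature, then gently scrape and pool all the cells in cold serum-containing medium.

1. Why not warm the dish until they release? Longer, warm digestion lowers CD11b staining on mouse macrophages, probably through proteolysis, and could do so here.
2. Would identical handling cancel the loss? It might not, because the groups could lose unequal signal.
3. Does the timing transfer to rats? That is unverified. Compare live-cell intensity with dishes scraped after 15 minutes in EDTA on ice, and shorten digestion if staining falls beyond replicate variation.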